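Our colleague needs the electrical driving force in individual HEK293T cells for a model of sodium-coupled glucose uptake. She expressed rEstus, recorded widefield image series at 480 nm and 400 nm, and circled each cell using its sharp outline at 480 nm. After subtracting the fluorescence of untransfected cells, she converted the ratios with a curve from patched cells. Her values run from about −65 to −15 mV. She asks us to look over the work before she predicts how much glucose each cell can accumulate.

The voltages need remeasuring first, because predicted equilibrium accumulation depends exponentially on them. Her circles include the cell interior, where sensor can be almost invisible at 480 nm yet bright at 400 nm, presumably in acidic endosomes and Golgi. That light carries no information about surface voltage. An extra fifth in F400 makes a cell near −50 mV look about 15 mV more positive, understating its capacity for uptake.

Her subtraction cannot help, since untransfected cells have no internal sensor. Her calibration absorbs only the average contribution, leaving individual differences to enter the model as voltage. We recommend this reanalysis:

1. Drop roughly the first second of illumination, during which photoswitching settles.
2. On each 480 nm image, trace a peripheral strip only as wide as the visible rim. This is the change that matters most.
3. Lay the strip over the 400 nm image, and cut out sections that touch internal spots or show poor membrane localization.
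4. Use the surviving pixels in both channels to obtain R = (mean F480 − background480)/(mean F400 − background400). The weak 400 nm signal needs an especially accurate background.
5. Reprocess the clamped cells identically, confirming that optics and buffered bath pH matched. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)].
6. Calculate V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], and flag values near either plateau as unreliable.

The case for these regions rests on qualitative observations, so she should verify the outcome. Calibration curves from separate cells should nearly overlap, and a strip should be narrowed if admitting more interior lowers R. Treatment with 1 µM gramicidin should gather cells near 0 mV. Any strongly positive cell deserves another look for internal 400 nm fluorescence. Once these checks pass, she can put the revised voltages into her uptake model.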